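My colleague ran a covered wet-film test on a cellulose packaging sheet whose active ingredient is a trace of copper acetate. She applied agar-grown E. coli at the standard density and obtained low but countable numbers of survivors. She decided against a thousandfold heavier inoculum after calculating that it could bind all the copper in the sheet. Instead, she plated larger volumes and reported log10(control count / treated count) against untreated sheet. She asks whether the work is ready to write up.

Her approach is sound. Binding estimates can exaggerate protection on metallic copper, where dense and dilute E. coli films may lose about the same fraction of cells, possibly because the metal replenishes ions. Experience varies between laboratories, so anyone testing metal should compare densities directly.

This sheet holds only a small stock of copper salt, which a heavy inoculum really could exhaust. She was right to retain the standard density and improve counting by plating more. She can report the reduction as calculated, stating the inoculum, pre-culture method and contact time.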